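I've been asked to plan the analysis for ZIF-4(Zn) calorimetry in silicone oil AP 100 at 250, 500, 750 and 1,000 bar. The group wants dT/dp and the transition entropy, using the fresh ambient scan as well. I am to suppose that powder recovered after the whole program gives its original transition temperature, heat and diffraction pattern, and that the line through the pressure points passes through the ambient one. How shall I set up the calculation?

What matters most is comparing the recovered powder with the starting powder, and here they agree in temperature, heat and diffraction. That tells me I have one material throughout.

I would worry with a gas that could get into the pores. After calorimetry in kilobar nitrogen, this framework transforms about 50 K higher and gives only about a tenth of its former entropy change per gram, and long runs leave some of it as a dense polymorph. Then I would have to separate the fresh data, fit only the pressurized points and correct for the lost active mass.

This oil stays outside the pores. I wouldn't rest the case on that alone, but the recovered powder is unchanged and the ambient point sits on the pressurized line. Both conditions for combining the data are met, and dropping the ambient point would only discard a good measurement.

I'll fit all five temperatures against pressure, calculate ΔS = Q/T from each peak's heat per gram, and keep the fresh scan as the reference.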